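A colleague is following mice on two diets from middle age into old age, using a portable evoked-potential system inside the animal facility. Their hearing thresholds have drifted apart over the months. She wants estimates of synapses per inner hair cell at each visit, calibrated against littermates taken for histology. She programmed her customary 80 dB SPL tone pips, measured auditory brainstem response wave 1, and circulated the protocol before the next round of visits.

Record at 60 dB SPL next time. Loud pips are meant to minimize outer hair cell effects, but with widespread age-related loss, amplitude at 60 predicts counts better than amplitude at 80 or growth slopes, even when thresholds differ. It roughly equals the best envelope following response. Check that your poorest ears give a measurable peak, averaging longer before turning up the sound, then regress the littermates' counts on amplitude at matching frequencies. The evidence covers one strain, so retain 80 and compare cross-validated errors, holding out whole animals.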